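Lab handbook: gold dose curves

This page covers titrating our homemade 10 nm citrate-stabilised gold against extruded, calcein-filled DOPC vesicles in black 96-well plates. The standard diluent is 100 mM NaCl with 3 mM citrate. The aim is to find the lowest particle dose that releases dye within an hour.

Run every titration both with and without NaCl.

1. Split one vesicle batch between saline and 500 mM sucrose with 3 mM citrate. Gold plus NaCl makes these vesicles leak rapidly, while either alone barely does, so flat saline blanks cannot show that gold acts unaided.
2. Include gold-free wells in both media, because each needs its own baseline.
3. Subtract that baseline and divide by the Triton X-100 maximum, so the curves are comparable.
4. Record the threshold under its medium's name, entering "not reached" for sucrose when release is negligible, as expected.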